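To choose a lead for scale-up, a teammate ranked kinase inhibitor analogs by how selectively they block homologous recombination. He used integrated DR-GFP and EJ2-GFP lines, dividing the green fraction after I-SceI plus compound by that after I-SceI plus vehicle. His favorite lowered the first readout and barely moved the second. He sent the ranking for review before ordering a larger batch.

The order should wait, because this ranking would also reward an analog that blocks both pathways while lighting up EJ2-GFP on its own. That is only a possibility until tested. He should incubate both lines with each analog and vehicle, omitting I-SceI but preserving dose and timing. Analogs that leave background alone keep their scores. Any that add appreciable fluorescence compared with the induced signal need fresh measurements on linearized, non-replicating plasmids, corrected for transfection and intact-reporter expression in each treatment. Only then should he judge selectivity, allowing that plasmids imperfectly represent chromosomes.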